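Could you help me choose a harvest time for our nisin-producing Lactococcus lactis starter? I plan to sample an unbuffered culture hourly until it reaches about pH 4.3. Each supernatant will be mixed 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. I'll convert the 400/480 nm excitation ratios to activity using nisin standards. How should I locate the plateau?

Bring every supernatant to pH 6.2 with 1 M NaOH before building that curve. Acidic, lactate-rich samples like your late ones can dim this sensor and erase both excitation peaks despite the MES. You would still get ratios, but their plateau might not reflect activity.

Record 520 nm emission with excitation at 400, 440 and 480 nm. Use a ratio only when the 440 reading is below the mean of the other two. Repeat failing time points at pH 6.2, since dropping them could remove your best harvest. Then choose the earliest time at which accepted activity levels off within the standards' range.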